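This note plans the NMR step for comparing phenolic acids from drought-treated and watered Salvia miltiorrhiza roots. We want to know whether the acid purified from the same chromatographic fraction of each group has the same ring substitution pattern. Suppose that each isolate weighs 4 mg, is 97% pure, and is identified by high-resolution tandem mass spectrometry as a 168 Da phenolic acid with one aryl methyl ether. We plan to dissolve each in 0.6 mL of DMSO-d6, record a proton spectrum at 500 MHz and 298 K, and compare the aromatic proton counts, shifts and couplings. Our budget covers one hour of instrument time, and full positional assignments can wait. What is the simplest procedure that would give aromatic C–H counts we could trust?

Let's start with what we should see. A 168 Da phenolic acid with one aryl methyl ether fits a hydroxymethoxybenzoic acid, so we expect three ring protons, with a three-proton methoxy singlet as a built-in integration standard.

We have 4 mg/168 ≈ 0.024 mmol in 0.6 mL, or about 40 mM, which is ample. A 3% impurity is unlikely to mimic a whole proton.

Could the solvent erase a signal? Electron-rich phenolic rings can exchange C–H for deuterium in D2O or deuterated methanol, particularly with acid or heat. However, DMSO-d6 does not donate deuterium under these conditions, and its usual moisture supplies ordinary hydrogen. Oxidation by DMSO is also implausible within an hour at 298 K without an activator.

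Could we count something extra? DMSO preserves hydroxyl signals, but phenolic and carboxyl protons generally lie well downfield of these ring protons or are conspicuously broad. Residual solvent at 2.5 ppm and water near 3.3 ppm miss the aromatic region. The acid could broaden the water toward the methoxy signal near 3.8 ppm, but we would see that and could still compare the ring integrals with one another. We gain little from a D2O shake.

Could we count too few? Two ring protons may overlap, as they do in vanillic acid, but their combined area still counts as two. Rapid pulsing is a more realistic concern, because ring protons can relax more slowly than methoxy protons, and our hour easily accommodates a generous delay.

So we should keep the plan: dissolve each isolate in DMSO-d6, record an ordinary proton spectrum, and integrate against the methoxy signal set to three. Sixteen scans at 30-second intervals take 16 × 30 = 480 seconds per sample. We can be highly confident of getting three aromatic protons from each, with any difference in substitution showing in the shifts and couplings.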